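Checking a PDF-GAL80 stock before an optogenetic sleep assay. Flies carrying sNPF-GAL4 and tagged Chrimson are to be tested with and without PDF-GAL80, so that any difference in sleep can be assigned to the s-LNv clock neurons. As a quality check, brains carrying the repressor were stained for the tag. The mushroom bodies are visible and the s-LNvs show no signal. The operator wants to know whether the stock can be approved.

Likely cause: The s-LNvs would probably look blank without the repressor too. Peptide maps place sNPF in four s-LNvs and two LNds per hemisphere, but a driver may reproduce only part of a gene's regulation. Even with antibody-stained 40xUAS-mCD8::GFP, expect sNPF-GAL4 to label about zero of either group in females and under 0.5 of each per hemisphere in males. Tagged Chrimson is also rarely detectable there, so this check cannot approve the stock.

Remedy:

1. Establish the baseline without GAL80, using the same driver and effector and keeping the sexes separate.
2. Fix around ZT20, twenty hours after lights-on. Identify the cells by Timeless and PDF staining, then score the tag within them. Mushroom body signal confirms the cross and the stain.
3. Calculate r, the positive cells per hemisphere, and f, the fraction of hemispheres that are countable. Seeing k positive control cells takes about k/(2rf) brains.
4. If r is near zero, switch drivers or settle for an upper bound. With no positives in n brains, the 95% upper limit on the fraction of brains labeled is 1 − 0.05^(1/n). Record animals, hemispheres, identified cells and positive cells.
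5. Test PDF-GAL80 against PDF-GAL4, which labels s-LNvs dependably. Approve the stock if reporter signal is clear without the repressor and disappears with it, while PDF staining shows that the cells remain.
6. Before assigning a sleep difference to s-LNvs, consider other neurons that both driver and repressor could reach. An invisible amount of Chrimson might still function, so blank cells neither establish nor exclude a role.

Limits: These expectations rest on little evidence from a single line, and establish neither complete absence nor a true sex difference. Other insertions and knock-ins may label more cells, which the baseline count will reveal.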